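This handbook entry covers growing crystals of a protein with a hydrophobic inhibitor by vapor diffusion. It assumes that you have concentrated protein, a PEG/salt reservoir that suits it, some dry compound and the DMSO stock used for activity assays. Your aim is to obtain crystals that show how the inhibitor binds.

1. Try the DMSO stock in drops with and without protein, because dilution can precipitate enough inhibitor to block crystallization.
2. If both precipitate heavily, switch solvent before lowering the dose, which risks occupancy.
3. Prepare 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Micelles probably limit precipitation.
4. Use 0.2 µl per 2 µl drop to supply about 0.9 mM.
5. Include vehicle-only controls and inspect an omit map, since this recipe is not broadly validated.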